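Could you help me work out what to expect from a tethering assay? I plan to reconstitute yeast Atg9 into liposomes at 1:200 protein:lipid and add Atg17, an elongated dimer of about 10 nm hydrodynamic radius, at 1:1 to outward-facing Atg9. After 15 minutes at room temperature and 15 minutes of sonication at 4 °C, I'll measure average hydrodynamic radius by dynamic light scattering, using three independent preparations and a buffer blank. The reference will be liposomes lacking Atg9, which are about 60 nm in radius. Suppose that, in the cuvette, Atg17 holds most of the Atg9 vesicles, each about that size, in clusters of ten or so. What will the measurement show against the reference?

I'll start with what light scattering was built around: dilute, stable particles, such as latex spheres, that diffuse as units and stay suspended. Do tethered vesicles qualify? They are soft and their clusters irregular, but a cluster still diffuses as one object and has an equivalent hydrodynamic radius. At a few hundred nanometres, and with a density close to that of buffer, it won't settle appreciably during a reading.

Stability gives me more pause, because sonication can break protein bridges and fragment vesicles. To erase the signal, it would have to leave mostly single vesicles or much smaller pieces. But you have specified clusters of ten full-sized vesicles in the cuvette, so whatever sonication did, the material being measured is still clustered.

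I also wonder whether Atg17 itself could distort the average. Free dimers would pull it down only if they contributed a substantial share of the light. Scattering per particle rises roughly with mass squared, and each vesicle is around a thousand times heavier than a dimer, so even hundreds of free dimers per vesicle contribute little. A coat of bound Atg17 might add roughly 10 to 20 nm, which could mimic weak tethering, but how does that compare with clusters of ten? Their combined volume alone gives a radius of 60 nm times the cube root of ten, or about 130 nm. Gaps, protein spacers and loose packing make it larger, well beyond what coating could explain.

So I expect a clear increase in average hydrodynamic radius, to roughly 150 to 250 nm against the 60 nm reference, probably with a broader distribution. That is about a threefold rise, since radius grows much more slowly than vesicle number. The exact value will depend on cluster shape and scattering angle, but the assay should readily show the tethering.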